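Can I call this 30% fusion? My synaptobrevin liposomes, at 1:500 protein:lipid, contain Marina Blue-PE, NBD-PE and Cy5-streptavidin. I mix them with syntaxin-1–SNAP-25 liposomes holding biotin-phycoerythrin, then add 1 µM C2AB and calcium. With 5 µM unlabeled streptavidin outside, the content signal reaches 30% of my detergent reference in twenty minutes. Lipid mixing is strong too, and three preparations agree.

Not yet. With C2AB, both signals can be much weaker when the probes trade places, which replicates and leakage controls cannot reveal. Make another pair with the lipid dyes and Cy5-streptavidin in the syntaxin-1–SNAP-25 liposomes and biotin-phycoerythrin in the synaptobrevin liposomes. Match corresponding batches for size, lipid concentration, protein incorporation and spectra. Run both orientations together across independent preparations and report each. If they differ beyond preparation variability, neither number nor their average is the extent of fusion. If they agree, calibrate before quoting a percentage.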